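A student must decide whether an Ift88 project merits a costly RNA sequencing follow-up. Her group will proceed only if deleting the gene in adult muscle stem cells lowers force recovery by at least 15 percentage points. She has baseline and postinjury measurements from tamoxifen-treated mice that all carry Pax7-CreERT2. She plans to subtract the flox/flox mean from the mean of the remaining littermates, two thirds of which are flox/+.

**1. Why might she wrongly abandon the project?**

Her comparison group includes partial-loss animals. One deleted Ift88 allele can diminish stem cell ciliation and muscle regeneration, narrowing the apparent gap.

**2. How could that change the decision?**

The gap is multiplied by (1 − ph), where p is the heterozygotes' share of controls and h is their fraction of the knockout deficit. If h were 0.5, a true 18-point gap would appear as 12.

**3. What should she calculate instead?**

She should subtract flox/flox from +/+ alone and examine heterozygotes separately, since h is poorly established.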